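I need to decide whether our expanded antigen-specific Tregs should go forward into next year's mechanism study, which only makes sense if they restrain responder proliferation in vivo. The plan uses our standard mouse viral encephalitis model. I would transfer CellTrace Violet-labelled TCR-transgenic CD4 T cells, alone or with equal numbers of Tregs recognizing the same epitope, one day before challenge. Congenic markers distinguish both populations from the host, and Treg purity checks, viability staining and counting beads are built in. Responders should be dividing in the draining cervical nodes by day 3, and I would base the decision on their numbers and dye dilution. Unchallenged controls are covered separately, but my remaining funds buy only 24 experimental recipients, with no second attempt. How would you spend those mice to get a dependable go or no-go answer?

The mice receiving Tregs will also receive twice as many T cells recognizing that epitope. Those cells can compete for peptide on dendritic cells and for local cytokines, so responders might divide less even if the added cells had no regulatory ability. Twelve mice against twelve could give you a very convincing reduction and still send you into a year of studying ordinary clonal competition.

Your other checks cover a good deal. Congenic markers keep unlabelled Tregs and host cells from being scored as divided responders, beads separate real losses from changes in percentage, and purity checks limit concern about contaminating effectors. But none of those checks tells you whether the cells in the node represent the whole response. Divided responders leave for the spleen and infected brain, and Tregs could alter that departure. If control cells leave while suppressed cells stay, a day 3 node could show higher counts and more dye dilution with Tregs. Suppression may also take time to develop, so one early harvest risks making you discard cells that work. Competition can be tested at the start of the mechanism study, whereas a mistaken rejection would be final.

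I would keep two groups, responders alone and responders with Tregs, and take four mice from each on days 3, 4 and 5. Collect cervical nodes, spleen and brain from all of them for absolute counts and dye profiles. Fuller nodes alongside emptier spleens and brains would point to delayed exit. Go forward if the time course shows less division together with fewer responders across the tissues taken as a whole. If the cells have only been redistributed, or nothing changes, do not commit the year.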